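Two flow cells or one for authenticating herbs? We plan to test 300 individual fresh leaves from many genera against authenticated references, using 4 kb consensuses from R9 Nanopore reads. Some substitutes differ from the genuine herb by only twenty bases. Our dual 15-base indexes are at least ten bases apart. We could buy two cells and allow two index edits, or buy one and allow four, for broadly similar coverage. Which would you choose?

Best answer. Degraded DNA is the standard objection to long amplicons from herbs, but fresh leaves should give you intact template.

What matters more is that your two totals are reached differently, one by collecting more evidence and the other by accepting evidence of doubtful origin. Equal counts then hide unequal quality, since the doubtful portion includes other samples' data, which can pull an estimate away from the truth.

In the cheaper design, reads from other herbs would join each leaf's own. This is the probable reason that consensuses average something like 80 errors per 4 kb at four edits, against fewer than ten at two. The figures have a slim basis, and not every leaf need suffer, but a twenty-base distinction could be obscured and genuine stock left unauthenticated.

Buy the two cells. Four edits is unsafe even with two well-separated indexes and a consensus step. Insist on both indexes at two edits, and load for 100 or more reads per leaf after filtering. Make no call on fewer than 30: try three edits for those leaves, or sequence them again. Before routine testing, rebuild a few independently sequenced standards from repeated random subsets of their reads, and set your working depth where the error curve levels off.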